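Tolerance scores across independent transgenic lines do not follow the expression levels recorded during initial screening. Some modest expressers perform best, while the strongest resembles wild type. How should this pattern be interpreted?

This pattern is common and doesn't by itself count against the gene. Most likely the screening values no longer reflect active protein in the plants you tested. I'd consider these explanations in order:

- The strongest line may have silenced, especially if it carries multiple copies or was screened in an earlier generation. Repeat the qPCR in the tested generation and relevant tissue, including the endogenous homologue in case of co-suppression. If expression has collapsed, move to single-copy lines.
- The ranking may be noise or segregation. One screening sample is a weak measure, so retest homozygous lines in a randomised, replicated trial alongside their null segregants.
- Screening unstressed plants may have misranked the lines. Stress can alter promoter activity and RNA stability, so even a 35S-driven transcript can fall during the assay, though how often is unclear. Rank lines by expression under stress. A drop in one line suggests its insertion site, while a drop across lines implicates the construct.
- The benefit may plateau or peak at modest expression. If the strongest line still makes plenty of protein and grows poorly without stress, excess is probably harmful, and a weaker or stress-inducible promoter would help.
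- Insertion effects or tissue culture variation may explain individual lines. Backcross and check that tolerance follows the transgene.

Start by measuring transcript, and protein if possible, in the same plants you score, both stressed and untreated, using reference genes that stay stable under the treatment. Record unstressed size too, since small plants can look tolerant simply by using less water.

If three or more independent lines reproducibly beat their nulls, you have good evidence for the gene without a linear dose response. If only one does, treat it as a line effect until new events confirm it.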